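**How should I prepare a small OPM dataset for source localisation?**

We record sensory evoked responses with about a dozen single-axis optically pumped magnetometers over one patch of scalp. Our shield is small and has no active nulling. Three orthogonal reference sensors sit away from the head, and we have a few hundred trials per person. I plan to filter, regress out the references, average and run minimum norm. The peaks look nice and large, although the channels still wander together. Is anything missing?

**Best answer**

Add first-order homogeneous field correction after regression, and judge it by signal-to-noise ratio (SNR). Regression can leave enough nearly uniform interference to displace your source maximum. Expect the correction to remove about half your sensor amplitude, but it may remove far more of the noise.

Drop bad channels first, or their noise will spread. Stack the remaining n unit orientations into an n × 3 matrix N, and form M = I − N pinv(N). Multiply both the data and the lead field by M. Then epoch, estimate covariances and whiten at rank n − 3. Avoid second order, which costs eight dimensions.

Run the same channels and trials uncorrected too. For each version, calculate |peak mean − baseline mean| / baseline standard deviation at the sensors and sources. Keep the correction if SNR improves across participants and the maximum is anatomically plausible and well covered by the array. Ideally, report SNR from separate trials.

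The evidence comes from one system, so your comparison matters. Weak interference, or nearly parallel sensors seeing only one field lobe, can reverse the benefit.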